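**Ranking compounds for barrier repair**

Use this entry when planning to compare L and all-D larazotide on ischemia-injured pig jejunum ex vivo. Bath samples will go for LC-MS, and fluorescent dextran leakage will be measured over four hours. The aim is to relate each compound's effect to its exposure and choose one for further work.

1. Measure exposure before ranking. The D form loses terminal glycines and persists only about twice as long as the L form, though findings are not uniform across labs.
2. Sample equal starting concentrations over four hours, with and without tissue, to separate tissue effects from chamber losses.
3. Follow both parents and products clipped at either or both ends, because their main fragments differ.
4. If clipped products replace the parent, time the assay by its measured half-life. Rank across several doses, since more peptide need not work better.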